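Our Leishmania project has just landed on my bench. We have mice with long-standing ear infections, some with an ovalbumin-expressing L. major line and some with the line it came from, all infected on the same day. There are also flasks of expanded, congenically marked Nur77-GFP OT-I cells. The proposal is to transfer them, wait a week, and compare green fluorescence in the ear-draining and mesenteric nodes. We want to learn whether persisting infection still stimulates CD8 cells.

Above all, I need to make division the deciding measurement and judge it against the parental infection. That means adding CellTrace Violet just before transfer. After a week in an infected host, expanded cells can have indistinguishable GFP with and without antigen, despite a severalfold gap in complete dye loss. The evidence for that comes from Toxoplasma and may not carry over, so I'll record GFP and believe it only if it distinguishes my two infections.

At harvest I'll pick out donors by their congenic marker and use unstained host CD8 cells to define complete dilution. Each sample gets a score of 100 times the fully diluted donors divided by all donors. Then I'll take the ovalbumin mean minus the parental mean for each node type, blocking by experiment. I want that gap to stay positive across repeats.

The mesenteric nodes need their own parental comparison. Even with hardly any parasite DNA, they could contain leftover antigen or cells that divided elsewhere. Using them as background could erase a real response.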